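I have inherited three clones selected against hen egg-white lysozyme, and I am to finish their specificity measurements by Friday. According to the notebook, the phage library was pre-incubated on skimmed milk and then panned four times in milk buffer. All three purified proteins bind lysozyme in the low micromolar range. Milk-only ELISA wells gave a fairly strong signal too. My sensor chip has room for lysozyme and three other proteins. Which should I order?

Bovine α-lactalbumin comes first, and I must record whether it is calcium-depleted. Going through milk's proteins by fold, it is the obvious lysozyme relative. I nearly dismissed it because of all that milk exposure, but nobody has measured whether depletion worked. These clones could bind it as tightly as lysozyme and still look clean against serum albumin. The milk-only signal strengthens my suspicion.

Bovine serum albumin gets the second place, and cytochrome c, positively charged like lysozyme, gets the third.

I'll flow each clone over lysozyme and α-lactalbumin in twofold steps from about 0.08 to 10 µM, going lower if responses saturate. The other surfaces need only 10 µM. The unselected scaffold gets identical treatment.

Using one fitting model, I'll report Kd(α-lactalbumin)/Kd(lysozyme), where a value near one means no discrimination. Any Kd above 10 µM is approximate, and oligomers on dense surfaces give only apparent affinities.

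If α-lactalbumin is the only positive control surface and the parent is negative, I'll suspect a shared epitope and propose another blocker, counter-selection with purified α-lactalbumin, and retesting.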